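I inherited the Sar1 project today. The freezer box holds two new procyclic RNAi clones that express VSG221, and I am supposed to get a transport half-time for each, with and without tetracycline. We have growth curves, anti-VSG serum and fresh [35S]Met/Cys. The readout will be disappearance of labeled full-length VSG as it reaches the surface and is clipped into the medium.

The natural first move is to end the pulse with nine volumes of complete medium and call that time zero. But some VSG-expressing procyclic RNAi lines go on incorporating label for as long as half an hour. If mine do, new VSG will replace what leaves, my reference band will be too faint, and my half-times will be inflated. Normalizing to the peak wouldn't rescue them, because export has begun by then.

This has only been seen in a few lines, so I'll test both clones, induced and uninduced. I'll chase without drug and with cycloheximide at 10, 30 and 100 µg/mL final, premixed into the warm medium. At 0, 5, 10, 20 and 30 minutes I'll immunoprecipitate cells and supernatant, then add the two signals.

If the drug-free sum climbs, every culture gets the lowest dose that flattens it. If it is already level, dilution will do. Halting translation might itself affect trafficking, so I'll also compare later decay rates with and without the drug before trusting my numbers.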